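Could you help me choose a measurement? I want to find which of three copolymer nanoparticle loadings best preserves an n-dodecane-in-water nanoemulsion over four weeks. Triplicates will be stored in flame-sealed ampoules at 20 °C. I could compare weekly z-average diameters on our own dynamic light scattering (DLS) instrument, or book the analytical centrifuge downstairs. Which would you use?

Evaporation is the usual concern in a month's storage, and your ampoules dispose of it.

Consider instead that your first option ranks whole populations by one number apiece. Quite different distributions can share an average, so samples that age differently may finish in a tie.

In these emulsions, the z-average can barely move in four weeks while DLS polydispersity roughly doubles and the droplets grow. The discrepancy is unexplained, but it flatters the formulation. You could call all three loadings stable when the higher ones had developed a second population.

Book the centrifuge. A flat z-average doesn't establish that coarsening was slight, and separating droplets by size before detection gives you the distribution you need. Run fresh and weekly samples at 1% v/v droplets in 2 mm cells, stepping from 500 to 4000 rpm. Overlay the volume-weighted cumulative curves, and record the mean, the distribution's standard deviation and any coarse tail or second population. Rank the loadings on changes that exceed the scatter among your triplicates, paying most attention to width.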